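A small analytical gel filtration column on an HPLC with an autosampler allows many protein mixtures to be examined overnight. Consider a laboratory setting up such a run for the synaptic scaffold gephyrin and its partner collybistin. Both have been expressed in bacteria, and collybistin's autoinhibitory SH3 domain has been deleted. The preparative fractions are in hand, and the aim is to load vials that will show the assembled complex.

Choose the gephyrin fractions carefully, because they can decide the result. Isolated trimers in plain buffer form no complex that survives the column, even with SH3-deleted collybistin, probably because trimers suppress E-domain dimerization. Pool the higher oligomers, near 1.2 MDa, separately. Mix each pool with collybistin, with and without brain lipids dissolved in dodecyl maltoside, using about 17 µM of each protein and lipid. Assembly, apparently above 5 MDa, requires higher oligomers or brain lipids and is greatest with both. Confirm it against each protein run alone with the same micelles.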